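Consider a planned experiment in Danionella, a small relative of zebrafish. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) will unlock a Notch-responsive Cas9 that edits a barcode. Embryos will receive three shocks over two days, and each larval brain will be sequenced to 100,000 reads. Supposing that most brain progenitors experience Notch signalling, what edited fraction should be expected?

Sampling too few reads is a familiar concern, but this depth is ample for a percentage. The weaker link is a preparatory step presumed to reach all cells. Those it misses become false negatives, just as early-born mouse neurons missed by a small tracer injection get assigned to the wrong class. Progenitors with Cas9 still locked would leave unedited descendants, so suspect a low fraction that misrepresents signalling as uncommon.

The size must be measured in this species. In zebrafish, modest evidence suggests that three spaced shocks achieve little beyond one shock's 20% or so, probably because each recombines few cells. An early shock and sixteen later pulses achieve about 80%, with bigger deletions but no detectable rise in deaths. To test this, shock siblings early and hold them in 10 µM 4-OHT. Next day, cycle them singly in PCR tubes, sixteen times through 25 minutes at 37°C and 45 at 28.5°C, adjusting for heat tolerance. If induction is limiting, their editing should clearly exceed that of the three-shock group.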